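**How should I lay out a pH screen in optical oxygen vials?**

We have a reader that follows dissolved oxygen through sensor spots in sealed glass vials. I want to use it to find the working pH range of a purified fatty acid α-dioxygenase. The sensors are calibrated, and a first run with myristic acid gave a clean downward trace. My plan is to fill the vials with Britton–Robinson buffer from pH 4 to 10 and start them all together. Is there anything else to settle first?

**Best answer**

Use separate acetate, Tris and glycine buffers, and compare them wherever they share a pH. Britton–Robinson contains phosphate, in which α-dioxygenases can lose much of their activity. It would be in every vial, and because inhibition can change with protonation, scaling to the fastest vial need not cancel it. A broad plateau could look like a narrow peak.

1. Make 0.2 M stocks. Per 100 mL, use 1.64 g anhydrous sodium acetate for pH 4–6, 2.42 g Tris base for pH 7–9, or 1.50 g glycine for pH 9–10. Titrate at the reader's temperature, using HCl for the first two and NaOH for glycine. Dilute to 0.1 M in the vials.
2. Measure a reference initial rate in Tris at pH 7 and 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100. Keep the detergent throughout, since it raises activity considerably.
3. Run the series in replicate, including both Tris and glycine at pH 9.
4. Screen any other buffer by adding increasing amounts to the reference at matched pH and ionic strength. Reject it if rates decline beyond replicate scatter. Initially avoid PIPES, HEPES and MOPS, which can also inhibit, and regard MES and TAPS as untested.
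5. Check pH before and after each run. Acetate at pH 6 and Tris at pH 7 buffer weakly, though they should cope with a reaction limited to about 0.25 mM oxygen. Neither holds pH 6.5 well.
6. Draw one curve per buffer, leaving any jump visible. Confirm a sharp optimum in a second buffer, and remember that poor substrate solubility may lower the acidic points.

Few enzymes have been examined and the mechanism is unknown, so yours may differ. You can use the mixture if it reproduces the single-buffer rates over the whole range.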